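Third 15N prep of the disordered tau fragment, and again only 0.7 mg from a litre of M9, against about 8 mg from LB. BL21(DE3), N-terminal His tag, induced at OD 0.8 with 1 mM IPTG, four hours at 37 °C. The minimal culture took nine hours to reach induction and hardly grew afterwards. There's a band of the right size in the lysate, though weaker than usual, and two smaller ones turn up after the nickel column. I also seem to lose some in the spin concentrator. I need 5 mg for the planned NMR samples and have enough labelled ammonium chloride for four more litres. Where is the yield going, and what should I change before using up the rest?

Most of the yield is probably lost to poor growth in M9, with proteolysis and the concentrator taking more. Four unchanged litres would give only 2.8 mg, so hold back the label until an unlabelled 250 mL trial beats 1.5 mg per litre.

- Fix growth first. Grow in LB to OD 0.7, pellet gently, wash and resuspend in a quarter of the volume of M9. Allow an hour's recovery, then induce with 0.5 mM IPTG for three hours. Per litre, use 1 g ammonium chloride, 4 to 8 g glucose, 2 mM magnesium sulfate, trace metals and thiamine. Use baffled flasks and keep the pH near 7.
- The smaller bands are probably C-terminally clipped tau, which an anti-His blot would support. Lyse with protease inhibitors, immediately boil for 10 to 15 minutes and spin, since tau stays soluble. Cation exchange after nickel should remove the fragments.
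- Use a 3 kDa concentrator and rinse the membrane, or desalt into ammonium bicarbonate and lyophilise.

Run equivalent samples from every step, including the concentrator filtrate, on one gel to locate the losses. Tau has no tryptophan, so check your concentration by BCA or absorbance at 205 nm.

Then label one litre and check incorporation by intact mass. If expression stays poor, add 1 g per litre of 15N algal hydrolysate.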